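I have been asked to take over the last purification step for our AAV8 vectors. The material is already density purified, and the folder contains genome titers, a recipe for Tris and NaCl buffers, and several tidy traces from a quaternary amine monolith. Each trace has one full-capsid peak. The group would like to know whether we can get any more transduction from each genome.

My first instinct is to collect more narrowly, but that only helps if the weaker particles sit at the edges. The ones I care about have their acidic VP1 N-terminus outside the shell. They band like any other full capsid, and in this magnesium-free recipe they would largely coelute too. Those tidy traces therefore cannot rule them out.

I need to change selectivity first. I'll add 10 mM MgCl₂ to the low-salt and high-salt buffers, dilute the load without it, and ramp to roughly 250 mM NaCl. Borrowing 2 mM from an AAV9 protocol would be a guess. If a late peak separates, I'll set it aside and promptly neutralize everything. Otherwise, I'll scout 2, 5, and 10 mM on our column.

I shouldn't label the late material as simply deamidated, since that difference is small. An antibody to the VP1-unique region on intact capsids will tell me more.

I also shouldn't oversell this. The potency evidence is marginal, and about 1.2-fold is the likely ceiling. I'll test both fractions over a matched series of genome doses.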